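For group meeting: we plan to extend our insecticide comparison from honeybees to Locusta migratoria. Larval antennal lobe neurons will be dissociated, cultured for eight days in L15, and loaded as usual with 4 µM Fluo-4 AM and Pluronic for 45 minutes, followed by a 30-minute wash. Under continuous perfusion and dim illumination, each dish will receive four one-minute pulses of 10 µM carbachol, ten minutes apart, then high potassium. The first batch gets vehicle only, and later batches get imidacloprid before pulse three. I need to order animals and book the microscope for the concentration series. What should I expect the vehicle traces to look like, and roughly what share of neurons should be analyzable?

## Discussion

Should these neurons respond to carbachol? Their olfactory input is cholinergic, so I expect many to have nicotinic receptors. Will desensitization shrink later peaks? Ten minutes of perfusion should allow substantial recovery from a modest dose. Dim light makes bleaching a small concern. Physiology alone suggests four similar peaks and a large potassium response.

But could a responsive neuron look silent? Yes, if it has lost its dye. Fluo-4 can be exported by organic anion transporters, and multidrug pumps can remove AM esters before cleavage. Locusts have active xenobiotic transport, including around the nervous system. I don't know how much persists in these cultures. Success in honeybees does not settle it.

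Is there time for export to matter? The wash and recording together last over an hour, and perfusion carries escaped dye away. Pulse three comes at least fifty minutes after loading. Fading by then would resemble inhibition by imidacloprid. Would normalizing to baseline fix it? Only while the cell stays well above background. Would potassium expose the problem? Only partly, since an emptied neuron would fail that test and be scored as dead.

So I expect dim vehicle traces with a sinking baseline, shrinking peaks and a weak potassium response, even in cells that look healthy. I consider this somewhat more likely than stable recordings. I would budget for only a minority being analyzable, perhaps a quarter or fewer. That figure is a planning guess.

Before ordering for the full series, run a few vehicle dishes with and without probenecid throughout loading, wash and perfusion, and follow raw baseline fluorescence. Book the concentration series once a condition holds four steady peaks, and size the animal order from its yield.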